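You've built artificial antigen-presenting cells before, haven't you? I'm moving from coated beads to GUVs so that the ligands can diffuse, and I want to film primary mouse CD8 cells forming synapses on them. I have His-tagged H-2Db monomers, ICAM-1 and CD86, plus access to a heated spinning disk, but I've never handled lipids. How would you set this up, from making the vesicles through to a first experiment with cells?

I haven't built any myself, but I'd start with gel-assisted swelling, which is forgiving and needs little equipment.

- Mix 94.9 mol% POPC, 5% DGS-NTA(Ni) and 0.1% fluorescent lipid at 1 mg/mL in chloroform, using glass in a fume hood.
- Dry a thin film of 5% polyvinyl alcohol on a coverslip at 50°C. Spread on 10 to 20 µL of lipid and dry under vacuum for 30 minutes.
- Swell for an hour in sucrose matched to your imaging buffer's osmolarity. Harvest with a cut tip.
- Incubate for 45 minutes in HEPES saline with roughly 20 nM H-2Db, 50 nM ICAM-1 and 20 nM CD86. Wash twice by letting the vesicles settle.
- Image the vesicles alone first. Refolded, dye-labeled class I can stick them together and gather at their contacts without any receptor. If so, dilute the vesicles and keep the batch. Measure enrichment at a cell against that vesicle's free rim, excluding contacts with other vesicles.
- Add cells in BSA-blocked glass chambers at 37°C, using HEPES saline with glucose, 0.1% BSA, calcium and magnesium, which LFA-1 needs. Film every 15 to 30 seconds for 30 minutes.

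Use activated cells matching your peptide, such as P14 with gp33, alongside an irrelevant-peptide control. Polyclonal cells need anti-CD3 instead. Fluo-4 shows triggering, while labeled ICAM-1 shows synapse organization.

Avoid serum and EDTA, which strip His-tagged ligands, and check mobility by photobleaching first. If vesicles drift, anchor them with a trace of biotin lipid on sparse streptavidin. If cells ignore them, test the same proteins on a supported bilayer, which also gives sharper synapse images.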